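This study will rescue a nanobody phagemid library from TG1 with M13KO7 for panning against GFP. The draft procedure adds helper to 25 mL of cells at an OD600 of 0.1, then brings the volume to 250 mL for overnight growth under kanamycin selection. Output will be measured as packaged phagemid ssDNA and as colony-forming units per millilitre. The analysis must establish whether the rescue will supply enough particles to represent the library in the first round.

A conventional rescue infects a small culture and counts on later growth to supply the particles, an assumption that can fail badly. In DH12S with M13KO7, cultures infected at an OD600 of 0.05–0.1 yield several-fold less ssDNA than those infected near 0.6, and diluting after infection can make the product undetectable. Weak helper replication over successive divisions may be responsible. Because findings are mixed across laboratories, and TG1 could respond differently, a pilot will determine the production conditions.

**Conditions.** Duplicate 20 mL cultures will be infected at OD600 0.1 and at 0.6. Each will receive three plaque-forming units (PFU) per cell, or about 5 × 10⁹ and 3 × 10¹⁰ PFU respectively. Two hours later, part of each denser culture will be diluted tenfold to form a third condition. All will undergo the same selection and overnight growth. Any medium change to remove glucose will restore the volume that the culture had before centrifugation.

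**Measurements.** Particles will be precipitated from equal volumes of cleared supernatant, digested with proteinase K, and run on one agarose gel. The phagemid band will be the primary outcome. Since panning requires intact particles, untreated supernatant will also be titred on fresh TG1. Overnight turbidity will not be accepted as evidence of production.

**Comparisons.** The two undiluted conditions will show the effect of density at infection. The dense cultures and their diluted portions will show the effect of expansion. Helper dose will stay fixed, as surplus helper neither raises the yield nor restores it after dilution in DH12S.

**Decision.** Titre multiplied by production volume will be compared with the input required for panning. If the conditions perform similarly, the draft procedure will stand. Otherwise, the best will be scaled up. If that is dense infection, we will grow the full 250 mL to 0.6, add about 4 × 10¹¹ PFU, and select overnight without adding medium.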